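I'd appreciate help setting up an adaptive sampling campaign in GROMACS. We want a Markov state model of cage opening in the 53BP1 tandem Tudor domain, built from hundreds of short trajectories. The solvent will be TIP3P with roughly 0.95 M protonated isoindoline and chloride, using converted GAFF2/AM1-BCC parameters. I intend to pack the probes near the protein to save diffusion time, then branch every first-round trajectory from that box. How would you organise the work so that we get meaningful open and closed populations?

Establish that the solvent is mixed before you branch anything. In this model, protonated isoindoline at about 1 M and room temperature does not distribute evenly from a layer around the protein, even though every copy is positive. Your short trajectories would inherit that arrangement, and their populations would not represent the concentration you report.

Begin with a small box containing only water, chloride and unmodified probes, inserted at random to 0.95 M. Run it for about 20 ns.

Next, obtain the radial distribution function between ring centres, the cluster sizes over time and the angles between neighbouring rings. The likely culprit is π-stacking, which long-lived parallel clusters would support. Clusters without orientational order suggest other contacts.

If that box remains uniform, the packing or the protein surface may be the trouble. Keep the force field and try scattering the probes throughout the protein box.

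If clusters of either type survive, try a repulsive dummy atom first. Build it as an uncharged virtual site at the aromatic ring centre. The dummy pair needs Rmin = 12 Å and ε = 0.0001 kcal/mol, which in GROMACS units means σ = Rmin/2^(1/6) = 1.069 nm and ε = 0.0004184 kJ/mol. Give the atom type zero Lennard-Jones parameters and put those values in a dummy–dummy entry under [ nonbond_params ], so that it affects no other type.

Then repeat the small run, changing only that site. Isoindoline equipped this way spreads evenly, most likely thanks to the dummy, and your matched pair will settle its effect.

Finally, equilibrate your chosen probe with the protein and examine the bulk again, as the small box can miss clustering. The dummy-bearing probe still opens Tudor cages, but look at whether it stops probes from sharing yours. Seed the campaign from several independent frames with an even bulk, and use the same probe model in every round.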